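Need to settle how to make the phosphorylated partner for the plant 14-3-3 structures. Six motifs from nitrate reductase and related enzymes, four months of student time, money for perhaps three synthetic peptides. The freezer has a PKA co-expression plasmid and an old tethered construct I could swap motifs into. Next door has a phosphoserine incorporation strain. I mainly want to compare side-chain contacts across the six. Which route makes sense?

I'd swap all six motifs into the tethered construct, co-express with PKA, and hold the peptide money until you know which ones fail. That uses what you have and gives you a common scaffold for the comparison. Sequence the old construct first and change any linker serines or threonines to glycine or alanine, since PKA may phosphorylate one near a motif's arginines, letting the linker bind backwards in place of your site. Then keep the isoform, linker and motif window identical, with about five or six native residues either side of the phosphosite.

The deciding issue is whether PKA accepts your motifs. It prefers arginines two and three residues upstream, and plant sites often match only partly. Don't mutate them to suit the kinase, because those side chains are what you want to compare. Spend the first three weeks cloning and expressing all six at small scale, inducing overnight at about 20 °C. Check for an extra 80 Da by intact mass and confirm the site by MS/MS or an alanine mutant, since PKA can also modify neighbouring serines or the 14-3-3 itself. Partial phosphorylation can often be rescued by anion exchange or treatment with PKA and ATP in vitro.

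Use up to two peptides for motifs that fail, co-crystallising with untethered protein at a two- to threefold molar excess. Spend the third on a motif you have also solved as a fusion, to test whether the tether changes the contacts.

If three or more fail, move to the phosphoserine strain, using the same fusions with an amber codon at the site. It works regardless of the surrounding sequence, but yields are usually lower, dephosphorylation and misincorporation need checking, and it won't supply phosphothreonine. I'd borrow it now and try one motif in parallel, or start there if most of your six lack upstream basic residues.

Aim to have trays set by week six, cross-seeding from the first crystals. You'll want roughly 2.5 Å or better, and should discount contacts near the linker or lattice neighbours. Six structures in four months is ambitious, so start with the three most different motifs.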